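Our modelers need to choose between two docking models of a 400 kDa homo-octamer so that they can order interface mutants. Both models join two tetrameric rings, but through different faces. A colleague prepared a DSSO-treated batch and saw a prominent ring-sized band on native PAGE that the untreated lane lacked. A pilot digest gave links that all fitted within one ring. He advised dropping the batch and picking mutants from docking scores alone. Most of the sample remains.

His advice assumes that the rings had separated in the tube, which neither observation establishes. Electrophoresis can pull apart a DSSO-modified assembly that is intact in solution. Rings that meet through a small or lysine-free surface may also yield no connecting links after a perfectly good reaction. The choice of mutants should wait for the following work.

First, settle the assembly state, regarding the gel band as provisional. Pass treated and untreated protein over the same size-exclusion column in physiological buffer at similar concentrations, using a resin that separates 200, 400 and 800 kDa. Judge against the untreated peak, because elution depends on shape. If the control itself falls apart, switch to another solution measurement at the working concentration. The frequency of the gel artifact is unknown, and real dissociation remains possible.

Second, collect the octamer. A peak matching the control is usable even if it yields rings on another native gel. Where other species appear, take only well-resolved octamer fractions, and drop the batch only if these are insufficient.

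Third, identify existing disulfides using reducing and nonreducing SDS gels with untreated controls. Do not demand a strong octamer band or the loss of monomer.

Fourth, digest monomer and oligomer bands separately. Links from reduced monomer are intrasubunit. Give the modelers a link as intersubunit only after extracted ion intensities confirm that the monomer lacks it, since searches often miss peptides.

Fifth, measure the links on both models, expecting most alpha carbon distances to be within about 26 Å. Outliers may indicate flexibility, a wrong model or other conformations, which matching elution does not exclude.

If verified links fit only one arrangement, mutate that face first. If none joins the rings, neither contact has been disproved, and extra DSSO cannot bridge a face without suitable residues. In that case, order mutants that test both faces.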